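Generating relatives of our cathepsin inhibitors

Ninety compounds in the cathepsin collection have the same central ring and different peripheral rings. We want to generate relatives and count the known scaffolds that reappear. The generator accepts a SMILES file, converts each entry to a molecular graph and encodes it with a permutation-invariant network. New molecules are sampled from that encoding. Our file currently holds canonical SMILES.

Submit the file as it is. Writing the core first is useful for string models trained on randomised, aligned pairs, which seem to preserve whatever they read earliest. Here the encoder receives a graph and ignores atom numbering, so every spelling of a molecule gives the same encoding.

1. **Check that each entry parses, and remove counterions.** The graph should represent the compound you intend.
2. **Sample with the recommended settings and an equal budget per compound.** Unequal budgets would make the scores hard to compare.
3. **Discard invalid outputs and duplicates.** Neither adds a new relative.
4. **Search the outputs for the central ring.** This measures core retention. If it is poor, examine the generator's settings, since reordering the input cannot help.
5. **Extract Bemis–Murcko scaffolds and calculate recall.** Divide distinct known scaffolds found by all known scaffolds, omitting the parent's from both counts to avoid rewarding copies.
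6. **Report the mean and the pooled recovery separately.** The first describes a typical starting compound, while the second describes the collection.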